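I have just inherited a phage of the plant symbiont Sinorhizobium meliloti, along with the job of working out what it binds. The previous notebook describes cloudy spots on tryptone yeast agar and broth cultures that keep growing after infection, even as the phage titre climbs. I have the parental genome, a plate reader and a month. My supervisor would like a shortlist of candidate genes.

I cannot enrich mutants while their parent survives too. Perhaps this broth leaves the receptor scarce or covered, so I need conditions that give clearing first.

I will try minimal media beside it, seeding 10⁵ CFU/mL with either no phage or one per cell. Once controls have grown, I will divide infected by uninfected curve areas and pick a low ratio with visibly clear wells. My precultures, selection, streaking and validation will stay in that medium. This does not work in everyone's hands, so I will rechallenge survivors beside the parent before sequencing.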